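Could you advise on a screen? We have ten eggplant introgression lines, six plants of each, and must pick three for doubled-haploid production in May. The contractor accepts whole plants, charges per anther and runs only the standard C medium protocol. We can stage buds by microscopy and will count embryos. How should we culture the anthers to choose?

You will be ranking dissimilar material under common conditions, which normally penalises whatever those conditions suit least. That misleads when the losers could later be used under conditions they prefer.

It can happen in eggplant. Some genotypes make only callus on C medium, yet give embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. Some of yours may be like that. But your contractor offers only C, so an ability to respond elsewhere cannot change which three you should send.

Screen on C, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin, following the contractor's incubation schedule. Find each line's anther length richest in vacuolate microspores, plate three replicates of 15, and send the lines giving the most normal embryos per anther.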